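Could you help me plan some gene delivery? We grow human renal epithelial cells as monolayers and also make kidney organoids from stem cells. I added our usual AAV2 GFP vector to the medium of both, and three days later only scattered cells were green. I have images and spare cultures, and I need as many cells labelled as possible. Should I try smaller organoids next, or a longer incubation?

Try AAV6 first. In these monolayers, expect it to label most cells, AAV2 roughly a tenth and AAV9 fewer still. Your flat cultures are fully exposed, so poor penetration cannot explain their weak signal.

Add the same GFP cassette in AAV6 and AAV2 to separate wells at 100,000 vector genomes per cell. At 72 hours, count positive live single cells by flow cytometry, gating on untreated cultures. Organoids may glow almost throughout, but the evidence is limited, so section some to check their cores. Revisit size and timing only after choosing the capsid.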